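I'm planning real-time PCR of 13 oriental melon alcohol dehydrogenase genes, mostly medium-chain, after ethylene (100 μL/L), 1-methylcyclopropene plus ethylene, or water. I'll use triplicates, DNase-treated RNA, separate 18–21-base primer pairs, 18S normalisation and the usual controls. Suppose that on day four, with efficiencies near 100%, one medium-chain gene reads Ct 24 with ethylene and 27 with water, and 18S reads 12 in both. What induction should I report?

Report about eightfold induction by ethylene relative to the water control on day four.

The ΔCt against 18S is 24 − 12 = 12 with ethylene and 27 − 12 = 15 with water. That gives a ΔΔCt of −3, and with efficiencies near 100% the expression ratio is 2³ = 8. Because 18S is unchanged, normalisation leaves the three-cycle difference intact.

With so many medium-chain genes, it is natural to wonder whether the primers also amplify a relative. To contribute appreciably, that transcript would have to bind both primers well enough to extend, or be abundant enough to overcome poor priming. Family members can encode similar proteins while differing at many nucleotides, and a few mismatches in an 18–21-base primer, particularly near its 3′ end, usually delay amplification by many cycles. A relative amplifying seven cycles behind the target would supply less than 1% of the signal. You have a separate pair for each gene, and the usual melt curves would reveal most mixed products. Nothing here points to a near-identical duplicate, so I would assign the change to the intended gene.

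Calculate ΔCt for each replicate, do the statistics on those values, and present the eightfold change (log₂ fold change of 3) with its confidence interval. Show the 1-methylcyclopropene plus ethylene value alongside it, since a return towards the water level would indicate that induction depends on ethylene perception.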